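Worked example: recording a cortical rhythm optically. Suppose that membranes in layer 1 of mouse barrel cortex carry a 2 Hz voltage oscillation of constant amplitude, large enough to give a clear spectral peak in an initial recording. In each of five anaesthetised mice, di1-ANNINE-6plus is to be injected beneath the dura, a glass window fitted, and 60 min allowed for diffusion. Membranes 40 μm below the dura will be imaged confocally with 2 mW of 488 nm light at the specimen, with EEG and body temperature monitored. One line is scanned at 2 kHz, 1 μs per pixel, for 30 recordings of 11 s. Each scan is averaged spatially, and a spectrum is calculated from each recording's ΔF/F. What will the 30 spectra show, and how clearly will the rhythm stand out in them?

A constant voltage oscillation should give a constant fractional signal, so I might expect 30 similar spectra. If the peak instead faded while EEG and temperature stayed normal, what would those monitors have missed? Neither reports on the illuminated line.

Focusing 2 mW of 488 nm light gives roughly a megawatt per square centimetre, enough to drive a dye towards saturation. The 1 μs dwell sounds gentle, but each pixel is visited 22,000 times per recording, accumulating 22 ms each time and 0.66 s overall. I estimate roughly a million excitations per molecule per recording, comparable to or beyond what good fluorophores typically survive. One-photon excitation also bleaches above and below the focus, since the pinhole restricts only detection. Diffusion along membranes will replace some dye, but is unlikely to keep pace. Substantial bleaching is therefore likely, possibly with local photodamage.

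Would ΔF/F rescue the measurement? It corrects for brightness, but cannot restore lost photons. If fluorescence falls to a quarter, the fractional signal ideally stays the same while the shot-noise floor in the power spectrum rises fourfold. Any unsubtracted background also dilutes the signal, and decay within each recording adds low-frequency power that can spill towards 2 Hz.

I therefore expect a clear 2 Hz peak in the earliest spectra, followed by a rising noise floor that makes it progressively less distinct and may bury it, even though the rhythm continues. Exactly when depends on the bleaching rate and initial signal-to-noise ratio, and averaging all 30 could be worse than averaging the first few. I would plot raw fluorescence and peak-to-floor ratio against recording number, and check whether a fresh line restores the peak. For sustained recording, I would reduce the power substantially, move the line between recordings, or use two-photon excitation at the dye's red spectral edge.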